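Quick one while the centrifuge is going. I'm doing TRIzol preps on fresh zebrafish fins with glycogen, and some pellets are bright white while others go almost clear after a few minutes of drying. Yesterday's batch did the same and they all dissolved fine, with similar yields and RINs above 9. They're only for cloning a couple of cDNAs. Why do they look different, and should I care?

That's normal, and you needn't care. RNA and glycogen pellets look white when wet and turn glassy as the ethanol evaporates, so the clear ones are probably just drier. Small differences in pellet thickness or residual salt also affect the look.

With similar yields, easy dissolving and RINs above 9, your RNA is more than good enough for cloning. Add water once the visible liquid has gone, and point the tube hinges outward when spinning so you know where to find a clear pellet.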